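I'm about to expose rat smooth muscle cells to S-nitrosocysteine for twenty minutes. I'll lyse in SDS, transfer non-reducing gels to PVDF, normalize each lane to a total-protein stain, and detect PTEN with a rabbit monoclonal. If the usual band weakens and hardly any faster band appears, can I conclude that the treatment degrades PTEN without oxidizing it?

Most people would first blame uneven loading, but your normalization covers that. I'm more concerned that you would be inferring absence from a single selective readout. Material that changes into a form the method cannot register looks as though it has gone. Detergent agarose gels, for instance, preserve only tough protein aggregates, so fragile assemblies go unreported.

Your antibody could be similarly selective, leaving you chasing a protease while intact PTEN sits on the membrane.

So no, you can't. After S-nitrosocysteine, oxidized PTEN can largely escape a commonly used monoclonal, probably because the binding site is obscured, and the oxidized fraction comes out too small. Record the percentage of reduced band lost relative to untreated cells. Then give aliquots of each lysate vehicle, 20 mM DTT or 20 mM ascorbate for half an hour at 25°C in the dark. Full recovery with DTT would rule out degradation as the explanation, and no recovery with ascorbate would point to a disulfide.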